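A genome assembler would naturally assume that sorting sequence into its two parental copies preserves all of it. Yet FALCON-Phase keeps only the stretch of each alternative sequence that aligns to the primary one. Unmatched ends, probably reflecting structural differences, vanish, and genes seem to be missing.

Soil chemists meet a similar loss when they rinse salt from minerals separated by density. Organic carbon leaves with the water, probably by dispersing and dissolving, and some soils lose more than others. In both cases, a tidying step selects on a property that varies within the material.

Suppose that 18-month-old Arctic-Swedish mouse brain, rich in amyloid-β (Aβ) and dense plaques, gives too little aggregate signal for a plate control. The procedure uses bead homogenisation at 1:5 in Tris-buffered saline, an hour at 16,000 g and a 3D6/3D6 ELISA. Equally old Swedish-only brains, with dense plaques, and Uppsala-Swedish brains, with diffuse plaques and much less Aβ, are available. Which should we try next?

The spin is the tidying step here, and it selects on how readily deposits sediment. Compact cores should mostly leave in the pellet, so seeking another heavily loaded brain may repeat the disappointment. Unlike trimming or rinsing, however, this step defines the product, and so we change the tissue.

Try Uppsala-Swedish. Despite having less total Aβ and fewer small oligomers, it can lead at 16,000 g, probably because diffuse plaques shed fragments during homogenisation. This rests on limited evidence, so compare dilution series before committing the stock. Spin part of each supernatant at 100,000 g, where the ranking should reverse. If much of the signal sediments, keep the 16,000 g preparation, clear it no further and mix it while dispensing.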